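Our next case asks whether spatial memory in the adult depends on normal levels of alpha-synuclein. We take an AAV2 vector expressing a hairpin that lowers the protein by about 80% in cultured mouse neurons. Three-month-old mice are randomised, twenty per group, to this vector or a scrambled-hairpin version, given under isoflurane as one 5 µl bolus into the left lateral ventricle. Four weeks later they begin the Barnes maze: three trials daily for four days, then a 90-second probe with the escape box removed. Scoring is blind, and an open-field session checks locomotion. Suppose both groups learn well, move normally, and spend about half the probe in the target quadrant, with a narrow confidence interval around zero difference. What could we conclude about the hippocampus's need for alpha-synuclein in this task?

We have a precise behavioural null, but it tells us about the hippocampus only if hippocampal neurons lost the protein. The 80% figure comes from culture, where the vector has direct access to the cells. Would a bolus in one ventricle reach them in an adult mouse?

A soluble antisense oligonucleotide given this way spreads widely through cerebrospinal fluid and into tissue on both sides. AAV2 behaves differently. It is a particle that binds heparan sulphate and crosses the adult ventricular lining poorly, so it mostly transduces the lining, the choroid plexus and nearby cells. The hippocampus borders the ventricle, but we would expect only sparse transduction there, probably even less on the right. The hairpin acts in the cells that receive it, and waiting four weeks will not carry it to the rest.

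Most hippocampal neurons therefore probably kept their normal alpha-synuclein, and the groups would perform alike whether or not the task requires it. Randomisation, blinding and twenty mice per group cannot repair that. We should map transduction and measure the protein in both hippocampi, then repeat with bilateral intrahippocampal injections or a ventricular antisense oligonucleotide, confirming knockdown in the tested animals.

For now, we can conclude only that this vector, given by this route, did not measurably alter performance. Whether the hippocampus needs alpha-synuclein for the task remains unanswered.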